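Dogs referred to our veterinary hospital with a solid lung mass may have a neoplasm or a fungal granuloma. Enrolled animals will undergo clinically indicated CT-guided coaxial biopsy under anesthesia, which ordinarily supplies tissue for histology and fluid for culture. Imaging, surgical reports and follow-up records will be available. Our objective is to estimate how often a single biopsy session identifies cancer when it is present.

The primary endpoint will be malignancy in either the cores or a cell block made from the aspirate. Relying on histology alone would overlook tumors whose cores contain only neighboring inflammation. In people, blocks are the weaker test but reveal some cancers that cores miss, cutting misses by roughly half. That evidence is narrow, and the benefit cannot be assumed in dogs.

Two or three cores will be placed in 10% formalin. With the dog stable and the introducer still seated, the operator will replace the gun with a 10 mL syringe and aspirate, so no further needle is required. A sterile share will be reserved for culture, using volumes settled beforehand with the laboratories. Everything left will be formalin-fixed and paraffin-embedded regardless of core appearance.

We will report sensitivity for cores, blocks and both together, treating inadequate samples as misses. The gain will be the proportion of confirmed cancers positive on the block alone. Resection, repeat sampling, microbiology or extended follow-up will establish diagnoses, and fungal growth will not end investigation of a suspicious mass.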